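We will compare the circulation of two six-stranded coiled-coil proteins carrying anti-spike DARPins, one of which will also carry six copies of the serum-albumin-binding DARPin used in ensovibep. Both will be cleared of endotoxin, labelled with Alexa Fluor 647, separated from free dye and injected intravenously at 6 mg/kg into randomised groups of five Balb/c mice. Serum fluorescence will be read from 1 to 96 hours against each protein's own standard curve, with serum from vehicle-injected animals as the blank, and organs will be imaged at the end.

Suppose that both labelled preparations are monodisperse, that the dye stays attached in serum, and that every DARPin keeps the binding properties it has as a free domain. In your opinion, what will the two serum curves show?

The comparison depends first on whether a domain developed to bind human albumin also binds mouse albumin. If it did not, any benefit would be hidden. However, ensovibep's albumin-binding DARPin cross-reacts with mouse albumin, and that property is retained here. Albumin circulates at several hundred micromolar, against roughly 0.3 to 0.5 micromolar injected hexamer, so even micromolar affinity would keep the six sites largely occupied.

The proteins also differ in mass and possibly in labelling density, but separate standard curves correct for both. The vehicle blank removes background without correcting any effect of albumin on dye brightness, so the standards should be diluted in mouse serum. Any remaining constant factor would shift a curve without changing its slope on a logarithmic plot.

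A further question is whether the control is already too large to benefit. Both assemblies should exceed the renal filtration limit, so the enormous extension seen with a small, free DARPin is not expected. Size alone, however, does not protect against cellular uptake and degradation. Bound albumin adds access to FcRn recycling, which the control lacks.

The two curves should therefore start at similar levels, roughly 100 µg/ml before much clearance has occurred, and then separate. The unmodified protein should fall faster, while the albumin-binding version should show a longer half-life, a larger area under the curve and clearly more signal at 24 to 96 hours. A half-life of roughly a day, approaching that of mouse albumin, is plausible, although the exact gain must be measured.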